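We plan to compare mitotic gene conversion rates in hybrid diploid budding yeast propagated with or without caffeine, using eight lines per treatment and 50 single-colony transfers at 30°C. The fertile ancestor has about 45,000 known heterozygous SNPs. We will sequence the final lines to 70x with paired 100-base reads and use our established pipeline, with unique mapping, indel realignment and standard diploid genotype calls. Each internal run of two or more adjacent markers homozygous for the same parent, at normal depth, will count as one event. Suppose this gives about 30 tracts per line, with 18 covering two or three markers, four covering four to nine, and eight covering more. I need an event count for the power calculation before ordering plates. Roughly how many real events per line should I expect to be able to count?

The pipeline would report 30, but that is the right input only if short tracts are as believable as long ones, so consider what else could produce them.

Random sampling is an unlikely culprit, since at 70x a true heterozygote will almost never lose one allele by chance. Requiring normal depth excludes most deletions, and counting only internal runs excludes terminal crossovers and whole-chromosome changes.

Correlated errors are harder to dismiss. Your average marker spacing is 12,000,000 / 45,000, or about 270 bases, but SNPs cluster, and two or three neighbors can sit within one 100-base read. If reads from the parent less like the reference map poorly there, or reads from a paralog intrude, those markers can all be miscalled together. Unique mapping and indel realignment reduce this without eliminating it, and partial allele loss can pass a depth filter. Two adjacent calls therefore need not be two independent observations.

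Would using known SNPs protect you? It establishes that the sites are heterozygous, but a borderline site can still be called correctly in one library and wrongly in another. Real conversions can certainly be short, yet nothing stated tells us what share of your 18 shortest tracts are real. False calls would also inflate both treatments and dilute any proportional caffeine effect.

Tracts of ten or more markers typically span at least 9 × 270, or about 2,400 bases, and rest on many independent reads. Those eight should be mostly real. The four intermediate tracts are plausible but less secure, giving an optimistic working count of 8 + 4 = 12.

I would power the experiment on about eight reliably countable events per line, or 8 × 8 = 64 per treatment at baseline. I am fairly confident that 30 overstates what you can defend, but much less sure how many short tracts would survive checking. Run the ancestor through the same pipeline and mask tracts that appear there or recur identically across lines. Admit the shorter classes only if Sanger sequencing of a sample confirms them.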